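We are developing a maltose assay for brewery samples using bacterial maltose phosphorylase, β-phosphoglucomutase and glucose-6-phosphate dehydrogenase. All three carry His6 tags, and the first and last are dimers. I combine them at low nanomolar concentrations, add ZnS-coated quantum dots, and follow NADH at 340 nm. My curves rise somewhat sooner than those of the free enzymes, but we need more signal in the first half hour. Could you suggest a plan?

Your dimers carry two tags each, so they can bridge dots into clusters. Binding is fast and tight, which means the order of addition probably decides which enzymes become neighbors. Premixing gives up that control. Pathway order tends to give more flux, and reverse order less.

1. Put buffer and dots in a tube.
2. Add the phosphorylase, the mutase and then the dehydrogenase, mixing gently and waiting 10 minutes after each.
3. In another tube, add one third of the dots before each enzyme, leaving 10 minutes between additions. This can raise flux further, presumably because fresh surface captures more enzyme.
4. Prepare premixed and dot-free controls at identical enzyme concentrations, with everything in triplicate.
5. Give all tubes the same final incubation, add maltose, phosphate and cofactors, and read without shaking.

Keep the fastest preparation. Results vary between laboratories and the cluster structure is unconfirmed, so let this comparison decide.

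Next, titrate the dots at fixed enzyme concentrations. Choose enzyme ratios by simulating the cascade with constants measured on dots, since binding speeds up some enzymes.

To check for channeling, extrapolate the linear part of each curve to the time axis. Without channeling, the expected lag is τ = Σ Km,j/(Vj − v0). Here v0 is the phosphorylase rate, and Km,j and Vj are each later enzyme's Michaelis constant and maximum rate, with every Vj above v0. Channeling should shorten that lag and protect flux from a free enzyme competing for an intermediate. Loading the enzymes on separate dots and pooling them just before reading should lower flux.

If an intermediate stays far below the next enzyme's Km at a step with little driving force, channeling may fail. You would then need to split the cascade there, purify the intermediate, and feed it concentrated to a second set of clusters.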